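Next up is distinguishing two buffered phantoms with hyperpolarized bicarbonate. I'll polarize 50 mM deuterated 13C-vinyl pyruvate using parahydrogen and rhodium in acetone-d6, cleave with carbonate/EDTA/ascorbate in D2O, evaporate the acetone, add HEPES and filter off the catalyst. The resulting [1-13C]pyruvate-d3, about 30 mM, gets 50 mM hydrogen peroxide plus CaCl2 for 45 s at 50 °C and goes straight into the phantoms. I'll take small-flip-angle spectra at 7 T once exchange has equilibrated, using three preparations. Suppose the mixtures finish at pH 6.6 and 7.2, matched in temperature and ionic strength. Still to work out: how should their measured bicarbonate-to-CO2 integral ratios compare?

Peroxide oxidatively decarboxylates pyruvate, releasing the labelled C1 as CO2 and leaving unlabelled acetate. The polarized CO2 then exchanges with bicarbonate, and at equilibrium the ratio follows bicarbonate/CO2 = 10^(pH − pKa). With both peaks excited equally, the integral ratio is independent of the total concentration and polarization.

Peroxide is in only modest excess, so could leftover pyruvate or an intermediate contaminate the integrals? Pyruvate C1 lies near 171 ppm, and its hydrate and peroxide adduct lie at roughly 175–180 ppm. Bicarbonate is near 161 ppm and CO2 near 125 ppm. At 7 T, 1 ppm is about 75 Hz, so pyruvate sits roughly 750 Hz from bicarbonate, far beyond the expected linewidths. Any peroxymonocarbonate, near 159 ppm, should also be resolved. Incomplete conversion would cost signal in both peaks without changing their equilibrium ratio, and the stated pH values are those of the final mixtures.

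Taking an apparent pKa of about 6.2, I expect ratios of roughly 2.5 at pH 6.6 and 10 at pH 7.2. The absolute values depend on the pKa under these solvent conditions, but it cancels between phantoms matched in temperature and ionic strength.

The pH 7.2 phantom should therefore show a bicarbonate-to-CO2 ratio about four times that of the pH 6.6 phantom (10^0.6), a difference that should be clear in all three preparations.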